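In at least one type of cellulose nanofibril, treatment with a long-chain quaternary ammonium silane in water/methanol at pH 8 gives positively charged fibrils, and the finished product keeps silane through water and ethanol washing. The same treatment at pH 4 leaves essentially none behind. This holds for dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride when the fibrils are washed with water before heat curing. Following the customary pH 4 in this process costs you the reagent and the batch, so use pH 8 by default.

**How do I run the reaction?**

Adjust the silane solution to pH 8, mix it for 2 h at room temperature, and then stir it with the fibrils for 24 h.

The following recipe works, although its large silane excess and curing conditions are not known to be best. Per gram of dry cellulose, use 33 g of 3 wt% fibril suspension in 133 mL methanol, and 83 mL of 42 wt% silane solution in 333 mL water. After the reaction, centrifuge, wash thoroughly with water, freeze-dry, and cure at 110–150 °C for 1–3 h.

**Why does pH matter?**

The likely explanation is that the silane condenses in the mixture at pH 8, before washing can remove it. Alternatively, the fibrils, which are negative above about pH 4, could simply adsorb more of the positive silane. The advice is the same either way.

**What does pH 8 leave unsolved?**

The product contains particles of about 10 µm, and redispersion after drying is reportedly somewhat limited. Covalent attachment to cellulose is unproven. As the sole filler in chitosan fuel cell membranes, these fibrils clump strongly and give similar conductivity but lower power output compared with unfilled chitosan.

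**Does this apply to my system?**

Reaction at pH 6 or 10 also gives positive fibrils that keep silane after water washing, while retention at pH 2 is weak. The advantage of pH 8 is unproven for other silanes, other fibrils, or curing before washing.

In those cases, run small batches at pH 4 and pH 8 through your process, and then wash with water and ethanol. Compare the silane's infrared bands, near 2850 and 1467 cm⁻¹ for long alkyl chains, against untreated fibrils. A batch passes if it keeps the bands and, where positive charge is your goal, has a positive zeta potential. If the pH 4 batch passes, you can stay at pH 4. Otherwise, use pH 8, scaling up once it passes the same test.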